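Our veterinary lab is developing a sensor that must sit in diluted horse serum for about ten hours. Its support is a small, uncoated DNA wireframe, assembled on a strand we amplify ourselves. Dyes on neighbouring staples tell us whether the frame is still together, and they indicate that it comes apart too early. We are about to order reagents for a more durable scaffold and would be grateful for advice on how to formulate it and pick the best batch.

The usual instinct is to load the PCR with as much nuclease-resistant α-thio-dNTP as still gives a good band, but that selects scaffolds that cannot fold properly. Assembly deteriorates by 35% and is poor at 50%, where synthesis remains workable. Badly folded frames are quickly digested, and a larger staple excess is unlikely to save them.

Aim for 15–20% instead. Your default should be 40 µM α-thio-dNTP and 160 µM ordinary dNTP for each base in the asymmetric PCR. In mouse serum, that level roughly doubles ten-hour survival. Support for this optimum is narrow and horse serum may differ, so bracket it with 0, 10, 15 and 35% batches.

Fold them normally, and use microscopy to reject any with more loose scaffold than the unmodified control. Then follow donor-only and donor–acceptor frames in one lot of horse serum, ending with DNase. From the donor intensities with and without acceptor, take E = 1 − I_DA/I_D, and estimate survival as (E − E_digested)/(E_initial − E_digested). Keep the well-folded batch that lasts best, and pool reactions if you need more material.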